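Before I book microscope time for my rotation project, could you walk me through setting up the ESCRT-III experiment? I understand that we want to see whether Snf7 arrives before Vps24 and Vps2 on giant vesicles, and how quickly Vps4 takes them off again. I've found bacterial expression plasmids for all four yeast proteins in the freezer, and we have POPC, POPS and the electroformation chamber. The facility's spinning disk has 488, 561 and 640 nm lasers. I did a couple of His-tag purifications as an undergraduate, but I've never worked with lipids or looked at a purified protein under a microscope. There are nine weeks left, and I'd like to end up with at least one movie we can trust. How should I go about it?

Aim first for Snf7 binding and removal, then add arrival order.

1. Weeks 1 to 4: Sequence the plasmids and purify following published protocols, finishing with gel filtration. Label Snf7 (488) and Vps24 (561) on single cysteines, introducing these if needed. Borrowing proteins could save weeks.
2. Meanwhile, get help electroforming 70:30 POPC:POPS with 0.1% far-red lipid in sucrose. Image in osmotically matched buffer on casein-blocked glass.
3. Week 5: Start microscope bookings, titrating Snf7 around 500 nM, 20% labelled. Dye effects vary, and unlabelled protein can hide a damaged probe, so check that labelled and unlabelled versions pellet similarly with liposomes when tested separately (include Snf7 and Vps2 when testing Vps24).
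4. Weeks 6 and 7: Add Snf7, Vps24 and Vps2 together, imaging every 10 seconds. Omit Snf7 to test dependence. After assembly, add 1 µM Vps4 with 1 mM ATP and 2 mM magnesium.
5. Weeks 8 and 9: Repeat on three vesicle batches, including no-ATP controls to distinguish removal from bleaching.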